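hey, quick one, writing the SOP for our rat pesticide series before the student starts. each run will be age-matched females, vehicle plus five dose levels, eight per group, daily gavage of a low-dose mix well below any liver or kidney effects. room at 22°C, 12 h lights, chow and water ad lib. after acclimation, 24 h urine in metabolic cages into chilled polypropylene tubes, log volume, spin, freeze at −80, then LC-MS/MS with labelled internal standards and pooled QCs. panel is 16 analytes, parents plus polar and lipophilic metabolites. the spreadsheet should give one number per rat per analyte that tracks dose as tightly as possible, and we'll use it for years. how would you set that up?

Let's start with how each compound gets into urine, because that determines which correction removes noise. If a polar metabolite is filtered or secreted and barely reabsorbed, extra water simply dilutes it. Concentration times 24-hour volume then cancels differences in drinking and should track dose well.

A lipophilic, unconjugated compound can behave differently. It diffuses back across the tubule, so its urine concentration tends to follow the free plasma concentration, and the amount excreted rises with urine flow. If two equally exposed rats pass 10 and 20 mL, multiplying by volume could create up to a twofold difference. One formula for all sixteen analytes therefore risks tightening some dose relationships while loosening others. Lipophilicity alone won't sort them reliably, since ionisation and conjugation also matter.

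Would creatinine help? Matched females with healthy kidneys should produce it fairly consistently, but it is another dilution correction and carries the same problem, as does specific gravity. Labelled standards and pooled QCs address matrix effects and drift, but cannot correct for renal handling. Fortunately, six groups of eight should give us a rough measure of each analyte's dependence on volume.

I would store concentration, volume, collection time and body weight, and give each analyte a fixed setting that reports either concentration or amount per kilogram per 24 hours. To choose it, we regress log concentration on log volume among dosed rats with quantifiable results in the first run, including dose group in the model. A slope near minus one supports amount, while a slope near zero supports unadjusted concentration. Ambiguous cases default to amount. We then confirm those choices on the second run and lock them in the SOP, so that nobody picks whichever looks best each time. I am confident about the mechanism, but less sure how many of your analytes will do better unadjusted.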